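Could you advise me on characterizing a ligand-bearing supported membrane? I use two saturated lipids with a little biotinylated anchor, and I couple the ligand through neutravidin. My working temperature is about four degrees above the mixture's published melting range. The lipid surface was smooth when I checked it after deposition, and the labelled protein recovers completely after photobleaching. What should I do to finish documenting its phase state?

Take atomic force micrographs at your working temperature before coupling and about an hour after adding your usual neutravidin dose, using 3 µm fields. So near melting, bound protein can apparently induce gel nanodomains, which neither bare membranes nor published diagrams reveal. Anchors diffuse around them, leaving recovery complete.

Also compare diffusion with a fully fluid bilayer matched for support, anchors, loading and temperature. New patches plus modest, reproducible slowing suggest gel within connected fluid. That interpretation rests on limited evidence, so test whether warming reversibly removes the patches. Meanwhile, claim only connected fluid and mobile ligands.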